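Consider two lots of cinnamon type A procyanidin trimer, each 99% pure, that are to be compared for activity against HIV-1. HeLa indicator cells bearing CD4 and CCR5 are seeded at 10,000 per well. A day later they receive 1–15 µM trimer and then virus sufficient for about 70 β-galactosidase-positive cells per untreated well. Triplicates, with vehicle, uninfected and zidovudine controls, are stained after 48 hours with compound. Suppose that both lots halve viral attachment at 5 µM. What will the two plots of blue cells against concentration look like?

The obvious expectation is two falling curves that lie on top of each other. Each blue cell, or small blue cluster, marks roughly one successful infection. With only about 70 such events among tens of thousands of cells, the assay is far from saturation, so halving attachment should roughly halve the count. Both lots should therefore go from about 70 blue cells with vehicle to about 35 at 5 µM.

The count would also fall if the trimer killed the cells or left them too sick to make β-galactosidase, and the zidovudine and vehicle controls would not reveal that. To reshape the curves, however, the damage would have to affect a substantial share of the cells. The top dose of 15 µM is only about 13 µg/mL, a modest exposure for a large, polar polyphenol that enters cells poorly and is partly bound by serum proteins. Cell loss on the necessary scale would also show as a thin or rounded monolayer in the very wells being counted. Moreover, the reduction in attachment already accounts for a halving at 5 µM, and two equally pure lots of the same molecule have no evident reason to differ in toxicity. Cell damage is unlikely to change either the shape of the plots or the comparison.

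The straightforward expectation holds. Assuming an ordinary dose response, each plot will show a slight drop at 1 µM, pass through about 35 cells near 5 µM, and reach roughly 10 to 20 at 15 µM, depending on its steepness. Uninfected and zidovudine wells should have few or no blue cells. Counting noise alone will scatter individual wells by about six to eight cells over the upper half of the curve, and within that scatter the two lots will be indistinguishable.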